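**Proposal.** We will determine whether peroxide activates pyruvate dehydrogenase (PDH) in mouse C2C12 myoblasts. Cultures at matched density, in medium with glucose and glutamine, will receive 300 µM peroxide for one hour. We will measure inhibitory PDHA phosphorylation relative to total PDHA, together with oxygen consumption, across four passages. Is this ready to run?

**Review.** Uneven dosing is the familiar objection, since cells clear peroxide quickly, but matched densities address it.

My concern is that an early event stands in for a completed process. Wherever later steps can lag or fail, this inflates the result. When canadine is heated to make berberine, for instance, it disappears well ahead of product formation, probably pausing in intermediates. Disappearing phosphate could likewise have you reporting acetyl-CoA production that isn't happening.

In human cells, peroxide can inhibit PDH despite dephosphorylation, through reversible oxidation of three DLAT subunit cysteines, while glutamine use raises oxygen consumption. Results differ among groups, and in mouse myoblasts this is only a suspicion.

To settle it, please add a PDH activity assay on isolated mitochondria, normalised to protein, with phosphatase inhibitors present and reductants omitted. Repeat the respiration measurement under glutaminase inhibition, and claim activation only if the enzyme's own rate increases.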